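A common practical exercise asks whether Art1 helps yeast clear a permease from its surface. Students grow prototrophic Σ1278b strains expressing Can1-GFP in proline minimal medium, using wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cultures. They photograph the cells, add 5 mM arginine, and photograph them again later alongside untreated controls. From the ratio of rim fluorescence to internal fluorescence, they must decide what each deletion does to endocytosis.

These ratios can be interpreted directly. Growth on proline obscures adaptor requirements when the stimulus is cycloheximide, which can then internalise Can1 independently of Art1 and Bul1/2. That experiment belongs in substrate-free ammonium medium.

Here the stimulus is arginine, whose transport exposes the Art1 recognition site on Can1, so there is no reason to change the medium. Calculate how far the ratio falls relative to the untreated control in each strain. A smaller fall in a strain lacking Art1 than in its counterpart with Art1 shows that this adaptor contributes.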